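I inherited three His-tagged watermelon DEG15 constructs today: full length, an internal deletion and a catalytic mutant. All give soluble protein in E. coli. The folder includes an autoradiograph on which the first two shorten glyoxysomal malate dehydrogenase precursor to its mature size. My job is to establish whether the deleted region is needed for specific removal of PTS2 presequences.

I am tempted to call the region dispensable, but that film cannot tell me. This precursor has such a vulnerable junction that unrelated proteases cut it correctly. Both proteins could be acting as general proteases, as the DEG15 monomer does, with none of the dimer's specific activity. A blank mutant lane would not distinguish those possibilities.

The decision has to rest on thiolase and glyoxysomal citrate synthase. I will translate both with radiolabel, plus malate dehydrogenase merely to show proteolysis, and spin out aggregates for 20 minutes at 50,000 × g.

I need to purify on the assay day and check a gel, since even a night in the fridge increases degradation. Each reaction gets 10 µL enzyme and 10 µL substrate. One set receives 2 mM calcium with calmodulin and another 2.5 mM EDTA/EGTA, both at 30°C for three hours and overnight.

Alongside them I will run buffer alone, the mutant and mature size markers. These conditions have not been shown to sustain native processing, so I should try to obtain plant-derived dimer to verify my substrates and set thresholds. A separate digest of 0.13% β-casein at 30°C, sampled at the start and after 4 and 24 hours, will reveal general proteolysis.

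A construct passes only if both deciding substrates yield sharp mature bands that my negative controls lack. Weaker cutting with chelators would be encouraging.

Even full length may fail, perhaps through incomplete folding, and I cannot count on calcium and calmodulin to rescue it. That would tell me nothing about the deletion. I would then put the constructs, targeting signals intact, into deg15 knockout plants and blot for both forms of thiolase and malate dehydrogenase, whose maturation there does require DEG15. Before calling any variant inactive, I must see its protein accumulate, because a transcript would not exclude instability.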